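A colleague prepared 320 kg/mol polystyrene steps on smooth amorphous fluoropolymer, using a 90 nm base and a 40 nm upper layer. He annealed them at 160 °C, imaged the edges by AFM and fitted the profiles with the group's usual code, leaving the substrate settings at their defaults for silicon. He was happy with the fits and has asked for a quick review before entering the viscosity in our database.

Hold the entry, because those defaults assume no slip. Even in slow levelling, polystyrene above roughly 100 kg/mol has a slip length b near 300–350 nm on this coating. Its scale is monomer size times monomers between entanglements, and tens of nanometres fits only short chains. With a mid-step thickness h₀ of 110 nm, flow accelerates by 1 + 3b/h₀, so his viscosity is probably about tenfold low. He should anneal identical films on bare silicon and fluoropolymer together, take the viscosity from silicon, and fix it while fitting b on the coating.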